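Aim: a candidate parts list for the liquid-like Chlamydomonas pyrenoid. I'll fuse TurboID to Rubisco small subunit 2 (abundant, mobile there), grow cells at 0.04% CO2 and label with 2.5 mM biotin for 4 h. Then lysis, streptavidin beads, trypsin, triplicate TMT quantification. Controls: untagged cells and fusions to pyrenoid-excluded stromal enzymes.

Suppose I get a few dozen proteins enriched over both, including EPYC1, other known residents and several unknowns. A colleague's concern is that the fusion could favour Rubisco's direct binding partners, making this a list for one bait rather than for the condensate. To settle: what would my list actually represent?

Let's start by comparing the label's reach with the spacing in the matrix. TurboID releases reactive biotinyl-AMP, which labels lysines within roughly 10 nm. Rubisco is about 12 nm across, and at roughly half a millimolar its centres sit about 15 nm apart. With eight small subunits per holoenzyme, even modest incorporation puts much of the space between Rubiscos within reach.

Now we compare times. The matrix mixes over tens of seconds, while we label for about 14,000 seconds, so neighbours are reshuffled hundreds of times. For your colleague's concern to dominate, non-binders would have to spend most of those hours away from tagged Rubisco, and there is hardly anywhere in the matrix for them to do that. Binding may improve a protein's rank, but it is unlikely to decide membership. Slow biotin entry would lower the overall yield, and saturation of the closest partners would let the others catch up.

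We should also consider the bait outside the pyrenoid. At this CO2 level, roughly nine tenths of Rubisco is inside, and the stromal fusions should label ordinary stromal proteins more heavily than the remaining tenth does.

So we can read the list as candidate components of the pyrenoid matrix and the surfaces touching it, including proteins that never bind Rubisco. It will under-represent scarce or lysine-poor proteins and those hidden in tubule lumens or starch. The unknowns are good candidates to localize by fluorescent tagging, but their enrichment does not make them Rubisco binding partners.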